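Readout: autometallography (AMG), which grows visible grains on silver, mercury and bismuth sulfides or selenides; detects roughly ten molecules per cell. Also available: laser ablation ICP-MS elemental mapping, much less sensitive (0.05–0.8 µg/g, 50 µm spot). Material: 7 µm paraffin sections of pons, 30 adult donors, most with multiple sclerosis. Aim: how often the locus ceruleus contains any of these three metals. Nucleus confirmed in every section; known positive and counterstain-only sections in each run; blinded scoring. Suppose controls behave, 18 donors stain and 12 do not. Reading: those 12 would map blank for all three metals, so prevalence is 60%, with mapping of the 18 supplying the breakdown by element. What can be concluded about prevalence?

The nucleus is present in every section, so the negatives aren't anatomical misses, and the positive controls show that development worked. Neuromelanin could be mistaken for grains, but the counterstain-only sections give the blinded scorer a reference for that. I'm comfortable with 18 of 30 staining.

Now, would the other 12 map blank? It's tempting to think so, because AMG is far more sensitive. But that only follows if both methods see the same thing. AMG needs the metal in sulfide or selenide clusters that catalyse grain growth, whereas ICP-MS atomizes the tissue and counts the element whatever its chemistry. Methylmercury, or metal bound to protein or pigment without forming those clusters, could be plentiful enough to map and still grow no grains. A known positive section can't exclude that, since it contains the reactive form. And this nucleus is full of metal-binding neuromelanin, so I can't dismiss the possibility here. Mapping only the stained donors would leave precisely that assumption untested.

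Going the other way, a few stained neurons averaged over a 50 µm spot could easily fall below the mapping limit. Some of the 18 may therefore map blank without being false positives, and the breakdown by element may be incomplete.

So we can say that 60% have AMG-detectable deposits, with a 95% interval of roughly 41% to 77%, in a series made up mostly of people with multiple sclerosis. For these metals in any form, that is a minimum in these donors. I'd map all 30 and report the proportion positive by either method, still as a lower bound, leaving the element unassigned wherever only AMG is positive.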